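How much can a standard setting tell you? In drug testing, tablets made with one acid-resistant polymer release well at the usual pH, yet poorly in the more acidic conditions of a fed monkey's intestine, where the drug probably crystallises.

In mass spectrometry, the default energy for fragmenting peptides is about twice what some highly charged ones need, so their useful fragments come out weak. Whether it flatters or penalises, a default reports only how a sample behaves at that value.

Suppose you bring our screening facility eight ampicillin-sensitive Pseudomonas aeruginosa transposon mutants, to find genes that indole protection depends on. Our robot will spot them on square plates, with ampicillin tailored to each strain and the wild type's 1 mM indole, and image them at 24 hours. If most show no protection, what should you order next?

The indole level is our equivalent of that pH or energy, and your mutants may be penalised as the peptides are. Your list of required genes would then be too long. Simply turning the setting down won't cover every case, because some sensitive mutants need more indole, although efflux mutants can need less.

Order an indole titration for each negative strain, since its protective dose may just have moved. Request 0, 0.05, 0.1, 0.25, 0.5, 1 and, where tolerated, 2 mM, individually enclosed, with and without ampicillin. Until those curves are in, report only that protection was not detected at 1 mM.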